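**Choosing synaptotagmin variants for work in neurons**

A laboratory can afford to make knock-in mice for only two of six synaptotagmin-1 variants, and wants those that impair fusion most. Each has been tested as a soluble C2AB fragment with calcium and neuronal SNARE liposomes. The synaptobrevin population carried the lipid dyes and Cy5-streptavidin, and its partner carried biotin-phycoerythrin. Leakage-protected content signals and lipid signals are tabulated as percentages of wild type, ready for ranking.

Postpone the ranking. C2AB-stimulated lipid and content amplitudes can depend strongly on which population carries which probes, so a variant might change that bias rather than fusion. Dividing by wild type need not cancel it.

Make a second liposome pair with every probe moved to the opposite population, matching size, protein incorporation and lipid concentration. Test wild type and all variants in both orientations, using independent preparations. Favor variants impaired in both. Wherever orientations disagree beyond preparation variability, report them separately, and use neither value nor their average as fusion extent.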